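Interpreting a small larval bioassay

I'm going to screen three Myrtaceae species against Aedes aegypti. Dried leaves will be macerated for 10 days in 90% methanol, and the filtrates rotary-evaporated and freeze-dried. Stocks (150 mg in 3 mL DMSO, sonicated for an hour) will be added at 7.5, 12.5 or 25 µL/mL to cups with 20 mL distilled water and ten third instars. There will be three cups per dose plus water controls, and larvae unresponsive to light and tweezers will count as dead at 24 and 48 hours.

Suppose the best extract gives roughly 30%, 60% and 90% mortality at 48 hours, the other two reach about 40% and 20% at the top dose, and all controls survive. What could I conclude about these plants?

Your doses carry about 0.75%, 1.25% and 2.5% DMSO, and the water controls contain none. The top level is high enough to wonder whether the solvent kills some larvae over 48 hours. However, all three extracts bring the same amount, and the weakest kills only 20% at that dose. DMSO alone therefore probably accounts for no more than about 20% mortality, and less at lower doses. Even if you attribute all of that to solvent, Abbott's correction gives (90 − 20)/(100 − 20), or about 88%, for the best extract. The solvent cannot explain its effect.

You could conclude that the best plant's methanolic leaf extract is larvicidal in a dose-dependent way and is clearly the most active of the three. Your 50 mg/mL stocks give about 375, 625 and 1,250 µg/mL, which puts its 48-hour LC50 at roughly 500 to 550 µg/mL. That is modest potency for a crude extract, and only an approximate figure with three doses and 30 larvae per dose.

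The other two extracts are weak at best, with LC50 values apparently above 1,250 µg/mL. Their results amount to 12 versus 6 deaths out of 30, too close to rank confidently, and you would need a matched DMSO control to credit such low mortality to the plants themselves. The first species is the one to take forward to a fuller dose series and fractionation.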